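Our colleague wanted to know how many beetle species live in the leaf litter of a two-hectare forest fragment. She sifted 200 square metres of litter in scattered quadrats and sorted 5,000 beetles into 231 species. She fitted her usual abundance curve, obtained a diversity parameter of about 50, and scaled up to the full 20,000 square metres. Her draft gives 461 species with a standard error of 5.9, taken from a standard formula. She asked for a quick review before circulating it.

Counts like these arise when a small sample catches nearly all the common species and only a chance selection of the rare ones. Half of her total consists of beetles nobody saw, inferred from a parameter that is itself uncertain.

Her 5.9 matches √(0.69α), which points to Fisher's variance for a species count. That variance levels off at α ln 2 and ignores that she searched only 1% of the litter. She should confirm which formula she used, then recalculate.

1. Return to the observations: s = 231, n = 5,000, a = 200 and A = 20,000.

2. Test the logseries fit by chi-squared. Singletons should be about twice as numerous as doubletons.

3. Solve s = α ln(1 + n/α), giving α ≈ 50. Then ω = aα/n ≈ 2 and S = α ln(1 + A/ω) ≈ 461.

4. Set U = S − s, x = a/(a + ω) and X = A/(A + ω). Calculate Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x). Unseen species contribute about 230 and parameter uncertainty about 290. The standard error is therefore about 23, four times hers, and S ± 1.96√Var(S) is 461 ± 45. This is the essential correction.

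5. Check by simulation. Repeatedly draw a species count from Binomial(S, p), where p = ln(1 + a/ω)/ln(1 + A/ω). Give each species an abundance k ≥ 1 with probability proportional to xᵏ/k, and refit. The spread should match the standard error, and about 95% of intervals should cover S. Nonparametric estimators give lower bounds, so they cannot serve as this check.

6. State that the interval assumes a logseries throughout the fragment, which a good local fit cannot establish. Clumping is not modelled, other abundance distributions can inflate the estimate substantially, and field validation reaches only to doubling the area.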